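Near the bottom of a gel, a band of free DNA brightens when a ligand is added. Has a protein released its binding site? Perhaps, but a ligand can also free DNA by preventing precipitation. Credit the whole gain to release and you exaggerate it, as happens whenever several processes feed one total.

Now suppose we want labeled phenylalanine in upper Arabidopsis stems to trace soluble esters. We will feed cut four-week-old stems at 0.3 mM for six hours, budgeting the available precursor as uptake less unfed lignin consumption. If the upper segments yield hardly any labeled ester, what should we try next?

Our budget also gives one explanation to a mixed total. Label missing from the tube is our bright band, and extra consumption is our overlooked precipitation effect. We would imagine abundant precursor and blame sluggish ester synthesis.

Where the shortage begins is something you have to know about this plant. Beyond the lowest 2 cm, free label drops twenty- to thirtyfold, though the plant's own phenylalanine stays level. The lignifying base probably intercepts it, and appears to work faster when fed. So next, cut successive 2 cm pieces, rinse them, and measure labeled and unlabeled precursor in each. Then look for your esters in the basal pieces, pooling about ten per replicate.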